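When you model entorhinal tau spread by injecting Cre-dependent tau into the medial entorhinal cortex of Wfs1-Cre mice, injection depth changes where the tau goes. Wfs1-positive layer II neurons project to CA1 and reelin-positive stellate neurons project to the dentate gyrus, so you might expect the driver alone to spare the dentate. It does not. At AP −4.85 and ML +3.45 mm from bregma, injection at DV −3.3 labels CA1 strongly and largely spares the dentate. Injection at DV −3.7 sends tau to the dentate, with weaker CA1 labeling.

Inject at DV −3.3 rather than −3.7 to favor CA1 over the dentate. The CA1 preference holds four weeks after 700 nl of AAV2/6-Flex-P301L tau (about 3.3 × 10^11 genome copies/ml) in mice of both sexes aged 24 to 32 weeks. At this depth the usual expectation is right, and the Cre strategy still matters, since synapsin-driven tau in wild-type mice labels axons reaching both regions. The selectivity is relative to the dentate, so expect tau in the subiculum, cortex and thalamus too. The pattern isn't established for other coordinates, ages, volumes or serotypes, longer survival, or wild-type or seeded tau.

One untested guess is that ventral Wfs1-positive neurons include reelin-positive cells that project to the dentate. Alternatively, ventral injections could express tau in Wfs1-negative stellate cells, for example through ectopic Cre. The dorsal injection is the right choice either way.

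Check your targeting before committing a cohort.

1. Pilot both depths in a few mice, including a reporter. At four weeks, stain for human tau (HT7), Wfs1 and reelin.
2. Use in situ hybridization for human MAPT mRNA to distinguish transferred tau from direct viral expression, because CA1 pyramidal neurons also express Cre. After a dorsal injection, mRNA-positive cells amount to roughly one in twenty tau-positive CA1 cells. A similarly small fraction, with clear mRNA signal at the injection site, supports transfer for most cells. This measures contamination without removing it.

If CA1 is labeled, the dentate is largely spared and few CA1 cells carry the mRNA, proceed at that depth. If the dentate is labeled, examine the entorhinal source cells. If they are Wfs1-positive, check whether the injection landed too ventrally and, if so, correct it to DV −3.3. If they are Wfs1-negative, check driver and vector specificity before injecting more mice.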